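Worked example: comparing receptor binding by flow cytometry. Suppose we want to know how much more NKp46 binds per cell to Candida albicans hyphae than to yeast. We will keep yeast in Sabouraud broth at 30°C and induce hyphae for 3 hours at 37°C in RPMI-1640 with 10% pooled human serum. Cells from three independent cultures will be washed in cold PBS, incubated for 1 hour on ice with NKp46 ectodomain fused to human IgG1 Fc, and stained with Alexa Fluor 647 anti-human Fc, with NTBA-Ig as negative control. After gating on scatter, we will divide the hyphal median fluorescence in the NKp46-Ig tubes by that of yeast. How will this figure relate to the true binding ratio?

The secondary antibody recognises any human IgG Fc on a cell, whether or not it belongs to the fusion protein. We therefore need to ask what each form has encountered before staining.

The hyphae have spent three hours in 10% human serum, which supplies roughly 1 mg/mL IgG. Because Candida is a common commensal, pooled serum reliably contains antibodies against its wall mannans and glucans. These will coat the hyphae and largely survive cold PBS washes. The yeast, grown in Sabouraud broth, carry no such coat.

Hyphal fluorescence will thus combine bound NKp46-Ig with serum IgG, whereas yeast fluorescence will reflect NKp46-Ig and ordinary background. As an illustration, if true binding gives 200 units on hyphae and 100 on yeast, and serum IgG adds 800, a twofold difference will read as tenfold.

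The NTBA-Ig tubes should expose this by showing bright hyphae and dim yeast, but our calculation never uses them, and scatter gating cannot remove surface antibody. Subtracting each form's control would help, although a small difference between two large signals is imprecise, and the coat might mask some NKp46 ligands. It is better to induce hyphae in serum-free RPMI at 37°C, or to use directly labelled fusion proteins, and then compare control-subtracted medians.

As planned, the figure will overestimate the true hypha-to-yeast binding ratio, probably substantially, and could suggest a preference for hyphae where none exists.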